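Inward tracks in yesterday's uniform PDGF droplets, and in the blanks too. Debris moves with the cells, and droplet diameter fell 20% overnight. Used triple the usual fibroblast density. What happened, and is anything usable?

The fibroblasts almost certainly contracted the droplets and were carried inward with the matrix. Tripling the density increases traction, and the moving debris and affected blanks show that this isn't PDGF chemotaxis. Evaporation is only worth considering if the drops were uncovered or the medium level fell.

The raw tracks can't give you migration speed or direction. You may be able to salvage the early frames, before the diameter changed, or subtract the motion of nearby debris from each track. Treat either as exploratory, because compaction also stiffens and aligns the matrix. Diameter over time is usable as a contraction measurement, so compare PDGF with the blanks.

For the repeat:

1. Return to your usual density or lower, and keep serum as low as the cells tolerate.
2. Mix in 1 to 2 µm beads so you can measure and subtract matrix movement.
3. Include a cell-free droplet. If it also shrinks, check humidity and medium osmolarity.
4. Measure diameter hourly and set a cutoff beforehand, such as 5% shrinkage.

If contraction persists, shorten the recording, raise the gel concentration, or anchor the drops to aminosilane and glutaraldehyde treated glass, rinsed thoroughly. PDGF itself promotes contraction, so confirm stability in the treated drops too. Avoid blebbistatin or ROCK inhibitors as a fix, since they also alter migration.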